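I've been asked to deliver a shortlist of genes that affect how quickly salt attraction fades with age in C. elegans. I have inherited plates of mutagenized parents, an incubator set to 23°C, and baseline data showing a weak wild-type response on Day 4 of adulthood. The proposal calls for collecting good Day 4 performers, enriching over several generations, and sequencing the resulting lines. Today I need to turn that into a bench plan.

I can't map anything unless the selected worms leave descendants. By Day 4 they will have used most of their sperm, so I need males. My instinct is to keep FUdR away from breeding stock, but that could cost me candidates. A one-day pulse followed by withdrawal can give more late progeny than mating alone.

The evidence is slim and the mechanism unsettled, so I'll begin with a pilot. I'll set up pulsed and untreated wild type, each with and without males on Day 4. Viable offspring per hermaphrodite and the fraction producing any will determine how many animals I collect.

Then I'll run the screen as follows.

1. I'll bleach gravid F1 adults and put the F2 eggs on seeded, drug-free NGM at 23°C, calling this hour zero.
2. At hour 48, I'll start 25 µM FUdR.
3. At hour 72, I'll wash everything onto seeded plates without drug. This transfer goes on my calendar, because I have no grounds to expect a benefit from longer exposure.
4. At hour 144, I'll select on the salt gradient, leaving out sodium azide.
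5. I'll pool the best performers with unmutagenized Day 1 males.
6. I'll repeat the pulse and selection on their F2, where recessive alleles can be homozygous again.
7. When the population clearly beats age-matched wild type, I'll single out 8 to 16 animals and retest their lines on Days 4 and 5.

Before paying for sequencing, I'll test young adults at a salt concentration giving a half-maximal response, to remove lines that are simply better at every age. I'll also measure lifespan and self-reproductive span to exclude generally delayed aging. Any germline or DNA replication phenotype will need care, since the drug could confound it. The remaining lines go on to mapping and sequencing for the shortlist.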